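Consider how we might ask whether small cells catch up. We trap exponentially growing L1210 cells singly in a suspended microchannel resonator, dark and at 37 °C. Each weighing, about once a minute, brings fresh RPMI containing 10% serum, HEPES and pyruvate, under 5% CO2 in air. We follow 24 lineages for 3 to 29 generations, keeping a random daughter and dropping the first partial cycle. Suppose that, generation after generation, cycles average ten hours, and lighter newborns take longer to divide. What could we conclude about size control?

I would first ask whether life in the trap creates the pattern, since deteriorating cells could become both lighter and slower. That would need cycles to lengthen along your lineages. Yours hold at ten hours, normal for L1210, with the medium continually refreshed, so this is unlikely. Keeping a random daughter and dropping the partial cycle also remove the obvious selection biases.

Could lighter newborns simply grow more slowly, taking longer without catching up? For that to cancel the correction, their growth per unit mass would have to fall enough to offset all the extra time. Without any correction, though, sizes would drift along lineages, and the associated cycle times would drift too. Your sustained timing argues against that, and the same traces let you confirm that lighter cells achieve a larger fold increase.

You can reasonably conclude that these cells show size control through cycle duration, with small newborns getting longer to grow. This doesn't identify a size sensor or imply complete correction in one cycle. To measure its strength, plot division mass against birth mass: a slope near zero indicates a sizer, one an adder, and two no correction. Roughly, a newborn 10% light needs 45 extra minutes as an adder, or 90 to catch up fully.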